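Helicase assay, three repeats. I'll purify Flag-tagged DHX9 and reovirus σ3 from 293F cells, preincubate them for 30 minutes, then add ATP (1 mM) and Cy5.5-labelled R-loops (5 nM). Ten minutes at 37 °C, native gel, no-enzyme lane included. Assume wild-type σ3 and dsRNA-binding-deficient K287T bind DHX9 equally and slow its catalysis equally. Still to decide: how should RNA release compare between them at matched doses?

RNA release depends on how much active DHX9 is present and how much substrate it can reach. Equal binding and equal catalytic inhibition make the first the same for both proteins, so any difference would need a second route.

The obvious candidate is substrate sequestration. With only 5 nM R-loop, σ3 could easily be in excess, and wild type might shield substrate that K287T leaves free. However, excess alone is insufficient: wild type would need to bind the R-loop with a dissociation constant near or below the σ3 concentration used, and compete with DHX9. Its established preference is for extended double-stranded RNA. An ordinary R-loop offers an RNA:DNA hybrid, duplex DNA and a displaced DNA strand, none of which is that preferred ligand. Weak hybrid binding is possible at high doses, but is unlikely to dominate. A lane with σ3 and substrate alone would reveal substantial binding as a shift on the same native gel.

Wild type and K287T should therefore reduce RNA release to about the same extent at matched doses, with overlapping dose responses. Both should leave more intact R-loop and less free RNA than DHX9 alone, while the no-enzyme lane stays essentially intact. That outcome would indicate that inhibition does not require σ3's dsRNA-binding activity.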